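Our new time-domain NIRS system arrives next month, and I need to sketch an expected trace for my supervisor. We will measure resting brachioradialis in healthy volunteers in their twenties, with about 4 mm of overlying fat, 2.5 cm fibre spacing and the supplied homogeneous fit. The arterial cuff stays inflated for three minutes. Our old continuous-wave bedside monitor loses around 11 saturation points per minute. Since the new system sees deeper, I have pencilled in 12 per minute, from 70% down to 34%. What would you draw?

An occlusion trace arises in two stages. Tissue consumes the oxygen in the trapped blood, and the instrument then converts light returning from skin, fat and muscle into one saturation value. Its sampled volume and algorithm strongly affect the slope you see, even when baselines on different devices look alike.

I would draw a fall of about 4 points per minute, ending near 58%. Your 11 is plausible for the bedside monitor, but it does not transfer. Being able to sense deeper does not guarantee a faster fall, and a calculation from muscle oxygen consumption can also come out more than twice too steep. A homogeneous time-domain fit still mixes muscle with less active surface tissue, while continuous-wave devices rely on assumed scattering. Either could contribute to the gap, but the cause is unproven.

1. Start from values for a matching instrument, geometry and muscle. For yours, use a baseline near 70% and a first-minute decline of roughly 3 to 5 points.

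2. Calculate the minimum as baseline minus rate times duration: 70 − 4 × 3 = 58%, assuming the slope holds. Draw recovery at about 1 point per second, followed by an overshoot.

3. Keep the fixed cuff time. Waiting for a borrowed target such as 40% would take over seven minutes.

4. Pilot the protocol, holding the muscle constant and recording fat thickness. Fit the decline over the first minute and recovery from release to the baseline crossing.

5. Verify that the finger pulse vanishes. A gentle slope alone does not mean the cuff leaks.

6. Before combining old and new data, record with both devices and plot their difference against their mean across the test. Check for clipping, and do not assume a constant offset will reconcile them.

The evidence for these figures is narrow, so let your pilot refine them. They do not tell you which machine is more accurate, or that every continuous-wave model reads steeper.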